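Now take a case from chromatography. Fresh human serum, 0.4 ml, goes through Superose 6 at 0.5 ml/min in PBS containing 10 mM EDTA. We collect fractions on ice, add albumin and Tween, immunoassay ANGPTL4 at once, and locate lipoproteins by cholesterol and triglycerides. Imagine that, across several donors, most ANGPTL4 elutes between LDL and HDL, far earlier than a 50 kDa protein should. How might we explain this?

If I follow an ANGPTL4 molecule through this, it does not necessarily begin as a lone 50 kDa sphere. The full-length protein forms disulfide-linked dimers and tetramers through its N-terminal region, and its coiled coils make it elongated. Some is cleaved, releasing a C-terminal domain that can circulate alone or with partners. It then waits while the blood clots, enters the column, and spends roughly half an hour being diluted and separated from its neighbours. The column responds only to its hydrodynamic size. Albumin and Tween arrive afterwards, so they cannot change where it eluted.

I wonder whether lipases could remodel a carrier particle during that wait and move the protein elsewhere. That would require substantial lipolysis, but without heparin injection most lipoprotein lipase and hepatic lipase remain on vessel walls. Fresh serum has little activity, so I would not expect this to relocate most of the ANGPTL4 in several donors.

Dilution and EDTA are more plausible disturbances, because a weakly bound or calcium-dependent partner could be lost in transit. The profile may therefore underrepresent loose associations in blood. However, losing partners generally makes a protein elute later, so this does not explain the early peak. I also have to avoid treating proximity to lipoproteins as binding. The gap between LDL and HDL holds large plasma proteins too, and a protein carried on bulk LDL or HDL should track that peak.

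My reading is that most immunoreactive ANGPTL4 really travels as a larger species, most likely oligomers or complexes with other proteins, although a minor lipoprotein subclass such as large HDL remains possible. I would deplete apoB and apoA-I particles and rerun the serum. An unchanged peak would support lipoprotein-free complexes, whereas its loss would identify a carrier. Immunoprecipitating the peak and blotting with domain-specific antibodies, with and without reduction, would then distinguish full-length oligomers from bound fragments.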